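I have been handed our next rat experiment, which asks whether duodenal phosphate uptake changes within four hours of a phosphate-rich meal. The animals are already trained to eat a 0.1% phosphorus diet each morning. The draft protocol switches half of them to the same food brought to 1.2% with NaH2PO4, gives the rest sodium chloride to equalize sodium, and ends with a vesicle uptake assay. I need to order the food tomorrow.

That salt also acidifies the meal, and sodium chloride cannot control for it. Uptake has risen on acidic diets without that rise being reproduced at matched pH, so I could wrongly credit phosphate. I will start instead with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, adjust both diets to pH 7.2 in identical water slurries, and balance sodium and potassium. Evidence is sparse and varies between labs, so I will check by including the original acidic diet. Only a rise on both high diets would support phosphate.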